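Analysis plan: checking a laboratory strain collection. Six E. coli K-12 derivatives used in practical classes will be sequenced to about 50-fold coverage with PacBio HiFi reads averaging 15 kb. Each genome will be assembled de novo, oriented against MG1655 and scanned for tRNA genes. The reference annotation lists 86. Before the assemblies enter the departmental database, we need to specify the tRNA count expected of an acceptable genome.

We will expect approximately the full reference count of 86. Drafts built from unpaired reads of a few hundred bases can lose about half their tRNA genes, because tandem arrays and rRNA operons break contigs and drop out. Our 15 kb reads span both kinds of locus, including operons of roughly 5 kb, so no allowance for such losses is needed. We will run the same predictor on the reference and each assembly and compare the counts directly. Any shortfall will be located by alignment and investigated as a possible deletion or assembly error.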